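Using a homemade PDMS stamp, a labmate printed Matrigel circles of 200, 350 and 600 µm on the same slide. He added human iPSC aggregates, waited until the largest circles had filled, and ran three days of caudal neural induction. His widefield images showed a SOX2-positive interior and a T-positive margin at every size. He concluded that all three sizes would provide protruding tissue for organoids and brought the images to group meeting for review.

His images establish radial fate patterning, but they leave shape unanswered. That patterning occurs across diameters of 150–700 µm and usually survives overcrowding. The larger concern is his wait for filled circles, because colonies that are confluent when treatment begins mostly grow into domes. Crowding may upset the balance between outward migration at the edge and tension in the center, although this explanation is unproven. We recommended repeating the work as follows.

1. He should print each diameter on its own slide so that each can be timed independently. He should seed aggregates, feed the morning after, and examine them that afternoon.

2. He should start when cells occupy at least about half of most circles and some Matrigel remains visible. This is the decisive correction. Coverage equals cell-covered area divided by circle area, and slides that have already filled need to be remade with fewer cells.

3. He should supply 10 µM SB431542 and 3 µM CHIR99021 for three days, replacing the medium daily. Segregation should appear on day two, ahead of upward growth on day three.

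4. He should classify confocal side profiles independently of the stain. A protrusion rises locally from a flat base, while a dome spans the colony. With suitable timing, he can expect central protrusions at 200 and 350 µm and doughnuts at 600 µm. Doughnuts still make polarized organoids, with a greater ventral share.

5. He should ease protruding colonies off without enzymes and keep them individually in low-attachment wells for six days with 20 ng/mL bFGF.

Because this guidance comes largely from qualitative observations of one line, he should test about 50%, 70% and 90% coverage beside a confluent slide, then select by how often and how high colonies protrude on day three. Any domes from his first attempt are not proven incapable of forming organoids, but he should not report them as protrusions.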